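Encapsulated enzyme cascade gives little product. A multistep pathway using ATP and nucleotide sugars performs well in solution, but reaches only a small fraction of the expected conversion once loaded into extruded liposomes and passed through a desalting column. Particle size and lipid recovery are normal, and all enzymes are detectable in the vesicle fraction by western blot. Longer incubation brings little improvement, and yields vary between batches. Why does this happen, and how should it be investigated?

The likeliest cause is that very few liposomes contain the whole pathway. A 100 nm vesicle holds about 0.3 molecules of an enzyme loaded at 1 µM, so only around one in a thousand would contain all five enzymes of a five-step cascade. A western blot pools the population and cannot show this. Calculate the occupancy for each enzyme, then raise the scarcest or use larger vesicles. Going to 400 nm gives 64 times the volume, and giant vesicles made by emulsion transfer largely remove the problem.

The second candidate is substrate supply. ATP and nucleotide sugars barely cross the bilayer, so after desalting each vesicle has one small dose, about 300 molecules per millimolar at 100 nm. Check that the expected yield is based on the trapped volume, often just a few percent of the total. Any leakage on the column makes this worse, so match the buffer's osmolarity and avoid the lipid phase transition. External feeding through alpha-hemolysin pores can restore supply and release inhibitory ADP and UDP.

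Third, one enzyme may be inactivated by extrusion, freezing or membrane binding while still appearing on the blot. Gentler loading or less charged lipid usually helps.

To distinguish these, split one batch into untreated vesicles, vesicles with fresh substrates and cofactors, and vesicles with the same additions plus pores. Rescue that requires pores indicates a supply or inhibition problem, while rescue without them suggests enzyme stuck outside. Lyse another portion and assay each step with its own substrate, alongside free enzymes in the same detergent and lipid. One weak step identifies the damaged enzyme. If every step works but pores do little, occupancy is the likely answer, and a vesicle size series should confirm it. Lysis dilutes the enzymes greatly, so compare at matched concentrations.

If the vesicles must stay small, link the enzymes on a scaffold or tether His-tagged versions to a few percent Ni-NTA lipid during loading, then remove exposed enzyme with protease.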